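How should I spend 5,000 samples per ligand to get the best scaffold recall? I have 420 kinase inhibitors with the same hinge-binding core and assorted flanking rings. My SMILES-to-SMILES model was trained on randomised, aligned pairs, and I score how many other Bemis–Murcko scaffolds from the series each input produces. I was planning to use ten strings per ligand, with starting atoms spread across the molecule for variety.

Spend them on one string that begins with the whole hinge-binding core. These models apparently keep what comes early and vary what comes late, so scattered starts would often preserve a flanking ring while sacrificing the core your known scaffolds all need. Shuffle atom numbering, write non-canonical SMILES, and use RDKit's _smilesAtomOutputOrder to pick the string completing the core soonest. Forcing those core tokens as the decoder's prefix can add a little, provided your variable positions stay open. The advantage over random starts is unmeasured, so compare both on several ligands first.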